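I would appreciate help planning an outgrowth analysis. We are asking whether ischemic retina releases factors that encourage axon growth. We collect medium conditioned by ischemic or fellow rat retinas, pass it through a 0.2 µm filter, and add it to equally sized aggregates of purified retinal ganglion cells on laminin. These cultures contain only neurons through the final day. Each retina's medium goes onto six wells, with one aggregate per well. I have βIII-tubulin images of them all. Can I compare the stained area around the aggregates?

Yes, stained area suits this experiment. It becomes misleading when pieces of ischemic retina are themselves the cultures being measured. Extra Müller cells and astrocytes crawl out of that tissue, some carrying βIII-tubulin, and one must then co-stain for GFAP and count GFAP-negative axons at a set distance. Your measured cultures contain only neurons, and the filter keeps donor cells out. There are no glia to inflate the signal, so proceed with the ordinary analysis.

1. Have a colleague rename the files so that you cannot tell which medium each well received.
2. Check that the images share acquisition settings and include the full halo of fibers. Exclude detached aggregates by the same rule in both groups, and record how many you lose.
3. Outline and mask each aggregate, so that its bright cell bodies do not count as outgrowth. Record its size to confirm that the groups are comparable.
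4. Subtract background and choose a threshold that retains fine fibers. Apply it to every image, inspecting the overlays for debris.
5. Count the positive pixels outside the mask and multiply by the area of one pixel. This gives the outgrowth area for that well.
6. Average the wells that received medium from the same retina. They share a source, so they are not independent tests of ischemia.
7. For each donor rat, subtract the fellow-eye mean from the ischemic-eye mean. Report the average paired difference with its confidence interval, using the number of donors as the sample size.

Describe the outcome as βIII-tubulin-positive neurite area per aggregate. A reliable increase would show that medium from ischemic retina supports more outgrowth from cultured ganglion cells. Whether it helps axons regenerate in a living animal would require a separate experiment.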